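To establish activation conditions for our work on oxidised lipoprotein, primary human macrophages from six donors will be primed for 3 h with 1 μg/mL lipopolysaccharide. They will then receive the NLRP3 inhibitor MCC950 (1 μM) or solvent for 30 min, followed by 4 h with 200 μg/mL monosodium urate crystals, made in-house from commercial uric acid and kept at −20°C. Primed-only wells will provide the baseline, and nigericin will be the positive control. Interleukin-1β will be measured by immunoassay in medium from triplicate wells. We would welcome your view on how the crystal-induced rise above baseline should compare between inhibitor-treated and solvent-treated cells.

Lipopolysaccharide priming supplies pro-interleukin-1β and raises NLRP3 expression. Ingested urate crystals then damage lysosomes and promote potassium efflux, activating NLRP3 and caspase-1. MCC950 blocks NLRP3 directly, and 1 μM added 30 minutes beforehand is ample. Because it follows priming, both groups should start with similar precursor stores.

Home-made crystals could carry endotoxin, adding a stimulus of their own. To matter, however, this would have to add substantially to 1 μg/mL lipopolysaccharide, which already essentially saturates TLR4. Even contamination of roughly a few nanograms per millilitre would be under 1% of that dose. Crystals might also carry endotoxin into the cytosol and activate caspase-4, but the resulting interleukin-1β maturation still depends largely on NLRP3.

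Crystal damage can also kill cells independently of NLRP3, releasing precursor that some immunoassays partly detect. Over four hours at this dose, that should leave only a modest residual signal.

The crystal-induced rise should therefore be much smaller with MCC950 than with solvent, by roughly 70–90% or more, bringing secretion close to the primed-only baseline. Absolute concentrations will vary between donors, but the direction should be consistent, and the nigericin response should be strongly suppressed wherever the inhibitor is included.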